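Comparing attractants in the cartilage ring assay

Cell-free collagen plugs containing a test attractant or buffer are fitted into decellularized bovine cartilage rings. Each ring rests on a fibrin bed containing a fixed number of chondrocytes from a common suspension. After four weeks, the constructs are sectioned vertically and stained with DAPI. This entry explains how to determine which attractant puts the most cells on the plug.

With living explants, plug counts can mislead because an eroding articular surface appears to release resident cells, making protective treatments look like poor recruiters. Reports on this are mixed, so check erosion against counts whenever you use live cartilage. These rings are decellularized and have no cells to release. Every construct receives the same external supply, so compare the counts directly.

1. Code the slides and sample the same depths in each plug, so that expectations and section position do not bias the result.
2. Count surface and interior nuclei separately, because arrival and penetration are different outcomes, and small pores can block entry.
3. Average the sections from each construct, since slices of one plug are not independent replicates.
4. Compare each attractant with buffer and report the difference with a confidence interval. Repeat with cells from several animals, because donors vary.
5. Rank the attractants by cell number, without adjusting for erosion. Add a proliferation marker if you want to attribute the gain specifically to migration, because division also raises counts.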